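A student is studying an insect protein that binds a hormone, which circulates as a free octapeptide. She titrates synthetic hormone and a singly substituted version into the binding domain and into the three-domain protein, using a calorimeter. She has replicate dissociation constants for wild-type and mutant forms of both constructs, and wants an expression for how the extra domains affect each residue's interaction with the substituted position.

Subtracting maps obtained with one peptide is standard, but can mislead with labeled fragments, whose distal couplings may vanish upon native extension. Here the ligand is the whole, unlabeled hormone, so ordinary subtraction stands.

Binding energy is RT ln Kd. Mutating the protein therefore costs RT ln(Kp/Kw) with normal hormone and RT ln(Kpl/Kl) with substituted hormone, where w denotes wild type and p and l mark mutated protein and ligand.

The first minus the second gives coupling, RT ln[(Kp × Kl)/(Kw × Kpl)], which is negative for more than additive weakening. Subtract isolated from three-domain values, and interpret differences exceeding propagated uncertainty.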